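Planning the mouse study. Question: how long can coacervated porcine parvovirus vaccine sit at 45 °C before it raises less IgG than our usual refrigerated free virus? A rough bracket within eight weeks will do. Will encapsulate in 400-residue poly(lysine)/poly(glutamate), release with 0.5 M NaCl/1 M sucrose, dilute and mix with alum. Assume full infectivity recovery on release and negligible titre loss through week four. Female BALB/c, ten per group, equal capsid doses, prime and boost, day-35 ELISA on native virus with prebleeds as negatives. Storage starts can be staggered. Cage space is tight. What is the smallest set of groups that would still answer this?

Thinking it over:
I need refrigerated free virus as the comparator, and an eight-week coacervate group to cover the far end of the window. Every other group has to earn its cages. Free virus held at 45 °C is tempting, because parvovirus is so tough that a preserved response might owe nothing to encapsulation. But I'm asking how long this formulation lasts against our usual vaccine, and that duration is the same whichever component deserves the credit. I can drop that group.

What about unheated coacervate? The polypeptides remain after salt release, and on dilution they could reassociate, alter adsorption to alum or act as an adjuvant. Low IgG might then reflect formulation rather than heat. Could heated groups alone tell those apart? They couldn't, and stable infectivity doesn't show that the response ever equalled the benchmark. The likely direction is something only an experiment reveals, and the finding is that this virus, released from such coacervates and injected with alum, tends to raise less IgG without any heating. The evidence is thin, and epitope masking and competition for alum are only candidate causes. Still, I risk looking for a shelf life that doesn't exist.

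I'll use forty mice in four groups: refrigerated free virus, freshly encapsulated and released virus, and coacervate heated for four and for eight weeks, staggered for common dosing dates. If the fresh material already falls short, I'll report a deficit from the outset and work on polymer carryover. Otherwise, the heated groups give my bracket.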